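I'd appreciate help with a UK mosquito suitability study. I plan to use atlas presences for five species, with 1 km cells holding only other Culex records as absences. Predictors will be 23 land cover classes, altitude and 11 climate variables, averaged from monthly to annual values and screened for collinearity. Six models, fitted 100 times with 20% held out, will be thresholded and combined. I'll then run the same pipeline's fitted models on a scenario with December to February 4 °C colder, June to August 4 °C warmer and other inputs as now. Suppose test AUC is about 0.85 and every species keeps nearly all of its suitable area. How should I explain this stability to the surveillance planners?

The tempting explanation is that these species tolerate a more seasonal climate, or that better summers compensate for harsher winters, with an AUC of 0.85 lending confidence.

But consider what reaches the models. Your monthly values are averaged into annual ones. Three months at 4 °C colder and three at 4 °C warmer cancel, leaving the annual mean unchanged. The same goes for annual averages of monthly minima and maxima. With every other input held fixed, the models receive essentially the same predictors as today and must return essentially the same map.

Annual averaging can be adequate for mapping present distributions, because seasonal and annual temperatures are correlated across the UK. Your scenario breaks that relationship, and the AUC only measures discrimination under current conditions. In reality, colder winters could reduce overwintering survival, while warmer summers could speed development or dry out breeding sites. The balance could differ among the five species.

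So the stability is an artefact of the averaging, and you shouldn't present it as resilience. Tell the planners that these models cannot assess this scenario. You can confirm that quickly by subtracting the current predictor layers from the scenario layers. Then refit with seasonal predictors, such as winter minimum and summer mean temperature, making sure both survive collinearity screening. Flag cells where the new combinations fall outside the training climate, and leave surveillance priorities independent of this projection until that is done.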